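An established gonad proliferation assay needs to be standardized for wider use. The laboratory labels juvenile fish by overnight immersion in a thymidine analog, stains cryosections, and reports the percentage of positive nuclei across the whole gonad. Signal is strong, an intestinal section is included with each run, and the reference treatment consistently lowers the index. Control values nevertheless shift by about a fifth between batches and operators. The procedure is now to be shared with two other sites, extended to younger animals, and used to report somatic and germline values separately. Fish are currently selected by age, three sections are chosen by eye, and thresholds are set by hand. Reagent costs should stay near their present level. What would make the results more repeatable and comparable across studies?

Replace the judgment calls first, since section choice and thresholds probably explain much of the drift. Having operators rescore the same images, then the same blocks, will show which matters more.

- Select fish by length as well as age, and fix temperature, density, feeding, analog dose and labeling hours.
- Sample evenly spaced sections from a random start, scoring blind with one shared script and thresholds tied to unlabeled controls.
- Add Vasa staining to separate germline from soma, offsetting the cost by mounting several fish per slide.
- Circulate sections from common reference blocks, and report treatments relative to concurrent controls alongside raw values.
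- In younger fish, recheck dose and score every section. Intestine cannot validate germline labeling, since EdU immersion can label soma yet miss dividing germ cells in larval zebrafish. This may not hold in your fish, so check against phospho-histone H3, switching to it for germ cells if needed.

Before launch, have all three sites score one blinded set against agreed acceptance limits.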